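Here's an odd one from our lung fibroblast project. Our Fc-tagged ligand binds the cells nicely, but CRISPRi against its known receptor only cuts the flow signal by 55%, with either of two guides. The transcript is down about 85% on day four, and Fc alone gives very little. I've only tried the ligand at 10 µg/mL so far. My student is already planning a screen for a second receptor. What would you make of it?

I'd hold off on the screen, because the known receptor could still explain all of this. My first bet is leftover protein. An 85% fall in transcript on day four needn't mean an 85% fall at the surface, particularly with a stable receptor in slowly dividing fibroblasts. Stain with an antibody to the receptor alongside the ligand on days four, seven and ten. If surface receptor is also down only about 55%, or both signals keep falling together, there is little left to explain.

The next possibility is the ligand concentration. At 10 µg/mL, a dimeric Fc fusion may be well above saturation for its receptor and picking up weak interactions that Fc alone won't reveal. Run threefold dilutions from 30 down to about 0.01 µg/mL on knockdown and non-targeting cells, on ice, and compare background-subtracted medians. If the reduction approaches 85% at lower concentrations, just work there. Look at your existing histograms too, since a remaining bright subpopulation suggests cells that escaped silencing and calls for tighter selection or sorting.

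The third candidate is heparan sulfate, which is plentiful on fibroblasts and binds many growth factors and other ligands. Heparinase pretreatment tests this. Competition with 10 to 100 µg/mL heparin is quicker, though it can also disturb binding to the real receptor.

If a gap remains, knock the receptor out with Cas9 and sort cells with no detectable surface protein. An antibody known to block the interaction is a useful shortcut if you have one. Binding that survives knockout and heparinase, saturates, and is competed by excess untagged ligand would make a good case for a second receptor.

I'd have your student do the titration and receptor stain this week and start the knockout in parallel. It is the best background for a screen anyway, so the effort pays off whichever way the result goes.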